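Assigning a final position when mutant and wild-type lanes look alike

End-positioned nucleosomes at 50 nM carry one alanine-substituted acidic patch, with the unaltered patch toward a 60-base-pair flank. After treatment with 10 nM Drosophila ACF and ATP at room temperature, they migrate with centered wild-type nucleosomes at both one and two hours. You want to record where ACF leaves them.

Do not score them as centered yet. With scarce ACF, these particles can linger mid-DNA, taking overnight to days to approach the far end. Repeat with samples through 4, 17, 48 and 90 hours, alongside a 125 nM ACF reaction and an equally long no-ATP control. Watch for the raised band to drop again. Assign a position only when late points several-fold apart agree and resemble the high-enzyme product, and confirm it by cross-linking. Otherwise, state only the direction. The timing is approximate, so check it with your own preparation.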